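On steel beads, infectious prion protein can emerge from protease digestion at its original size, perhaps because the metal hides the cutting sites. An analyst who insists on the familiar shortened bands will overlook contamination. Comparison with uninfected beads, whose signal disappears, reveals it.

Phosphorylation mapping has its own overlooked positives. An antibody sold against one sequence motif also binds near matches, so considering only exact ones misses sites, which must be confirmed by mutation. In both fields, the textbook appearance describes only some real cases.

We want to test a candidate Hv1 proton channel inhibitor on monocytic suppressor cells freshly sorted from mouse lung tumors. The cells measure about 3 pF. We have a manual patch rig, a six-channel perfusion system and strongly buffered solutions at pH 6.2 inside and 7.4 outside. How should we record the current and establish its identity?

The textbook appearance would be a large current during long voltage steps, followed by tails reversing where protons predict. Demanding it repeats the insistence on shortened bands or exact motifs. These cells often produce under 100 pA, leak distorts their tails, and repeated long steps appear poorly tolerated, so many valid recordings would probably be lost.

Identify the current by how it responds instead. Ramp from −60 to +150 mV over two seconds, remove each sweep's leak using a line fitted from −60 to −30 mV, and read near +145 mV. Acidifying the bath should reversibly raise the activation threshold by roughly 40 mV per pH unit. Test the candidate back at pH 7.4, then add the slowly reversible reference blocker ClGBI at 200 µM, which alone removes about 75%.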